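In a purified superfolder-derived green fluorescent protein (GFP) refolded from hot urea containing thiols, about 10–20% of the recovered fluorescence returns in a slow phase whose rate matches chromophore maturation, the chemistry that makes the protein fluorescent. Its green, yellow and cyan derivatives also show this phase. The usual approach treats all recovery as folding, and would give this GFP a slowest folding rate near 0.02 min⁻¹, roughly eightfold below the next phase.

The slow rate matches each variant's own maturation rate, so the phase is probably maturation. It may come from immature protein in the stock, or from mature chromophores chemically reduced by heating with thiols.

To check your protein, extend your usual refolding run and add a dithionite-treated aliquot. Dithionite reduces the chromophore, so that aliquot's recovery measures oxidation, the slowest step of maturation. These conditions are workable:

1. Heat 50 µM protein for 10 minutes at 95 °C in pH 8.0 buffer with 8 M urea, 1 mM dithiothreitol and 0.2 mM ethanedithiol. Treat a second aliquot likewise, with 5 µM protein and 5 mM dithionite. Do this for each variant, because maturation rates vary about tenfold.

2. Dilute both 100-fold into aerated buffer at 25 °C. Read every 25 seconds, alongside buffer and undenatured protein to correct for background and bleaching. Two hours is workable, but try longer if the signal is still rising.

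3. Fit the dithionite sample to F = A[1 − exp(−kt)], with amplitude A and rate k. Fit the other sample to sums of two and three such terms, leaving the rates free.

Take the simplest adequate fit and compare its slowest rate with the dithionite rate. If they differ, keep your usual analysis after checking for aggregation and drift. If they match, report that phase separately as probable maturation, and state whether your refolding yield includes it. With three terms, start by calculating folding fractions from the two faster amplitudes, A1/(A1 + A2) and A2/(A1 + A2). If maturation is fast enough to overlap a folding phase, as it can be near 0.1 min⁻¹, leave that phase unassigned.

The usual analysis remains right for refolding followed by far-ultraviolet circular dichroism, which reports secondary structure, and for unfolding in strong denaturant, where nothing refolds.

Whether the phase occurs in other preparations, in proteins such as EGFP or Venus, or after guanidine or acid unfolding isn't established. Red proteins have different chemistry, so the dithionite comparison may not transfer. For green, yellow and cyan proteins, run the check before calling the slowest phase folding.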